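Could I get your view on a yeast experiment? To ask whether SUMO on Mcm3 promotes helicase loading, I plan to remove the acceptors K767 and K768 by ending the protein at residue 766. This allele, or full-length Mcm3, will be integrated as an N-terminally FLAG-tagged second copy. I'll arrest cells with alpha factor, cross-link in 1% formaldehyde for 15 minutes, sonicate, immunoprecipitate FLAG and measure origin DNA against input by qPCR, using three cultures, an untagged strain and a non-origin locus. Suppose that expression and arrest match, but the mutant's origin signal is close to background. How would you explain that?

If I imagine wrongly concluding that SUMO promotes loading, which step would have fooled me? Expression, arrest and the ChIP controls could all look fine without showing that the protein still works, so I come back to the truncation.

Budding yeast Mcm3 has 971 residues, so stopping at 766 removes 205. These include the C-terminal winged-helix region, which engages ORC–Cdc6 to recruit Cdt1–Mcm2–7 to origins. Losing that contact is enough to prevent loading, whatever happens to SUMO. The cut also disrupts the basic nuclear localisation signal containing these lysines. Meanwhile, endogenous Mcm3 keeps the cells healthy and hides the defect.

Would arginine substitutions have the same problem? They retain the charge and the tail, so I would expect much less disruption, although their position makes nuclear import worth checking.

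I would explain the near-background signal as failed recruitment caused by the missing C terminus, possibly compounded by poor import. It says nothing about SUMO. I would instead use full-length K767R/K768R, confirm reduced sumoylation, normal nuclear localisation and Mcm2–7 assembly, and repeat the ChIP. If that mutant shows a defect, rescue by restoring SUMO, for example through a fusion, would help separate the modification from the lysines themselves.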